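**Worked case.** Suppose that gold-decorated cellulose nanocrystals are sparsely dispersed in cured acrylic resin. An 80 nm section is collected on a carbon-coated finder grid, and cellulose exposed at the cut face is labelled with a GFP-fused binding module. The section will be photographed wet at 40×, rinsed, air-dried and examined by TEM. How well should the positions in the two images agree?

**Solution.** Water is removed between two observations of the same objects, which raises the question of whether they will move. Capillary forces rearrange particles that are free to slide. Nanocrystals deposited from water drift and cluster for this reason, and their fluorescence map is lost unless a matrix such as gelatin restrains them.

These crystals, however, are locked in solid resin and cannot travel independently. Any slight shrinkage of the section carries them together and is handled by ordinary image alignment.

The patterns should therefore agree, although TEM will also reveal buried crystals that the label could not reach. Photograph, rinse and dry as planned, then overlay the images using the grid landmarks.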